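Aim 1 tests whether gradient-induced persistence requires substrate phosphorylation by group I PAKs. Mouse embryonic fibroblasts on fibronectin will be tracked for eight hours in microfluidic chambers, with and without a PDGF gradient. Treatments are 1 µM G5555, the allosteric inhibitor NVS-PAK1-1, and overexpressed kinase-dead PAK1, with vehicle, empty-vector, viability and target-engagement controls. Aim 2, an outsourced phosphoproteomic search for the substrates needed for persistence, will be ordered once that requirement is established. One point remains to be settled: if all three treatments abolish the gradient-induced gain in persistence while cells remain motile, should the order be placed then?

Agreement among three treatments is persuasive to the extent that they cannot all mislead for the same reason. Off-target inhibition is an unlikely common explanation, because G5555 and NVS-PAK1-1 bind differently and the third treatment is genetic. General sickness is also unlikely if cells remain viable and motile, while the chambers without a gradient separate baseline persistence from the PDGF response. The preference of NVS-PAK1-1 for PAK1 over PAK2 would complicate a negative result, but matters little if persistence is lost.

A shared mechanism does remain. Every treatment leaves catalytically inactive PAK in the cell, and PAK phosphorylates itself as well as other proteins. Autophosphorylation weakens its association with PIX and Nck and helps release it from adhesions. Inhibited or kinase-dead PAK may therefore linger in those complexes, and the overexpressed protein can additionally sequester Rac and Cdc42. Stalled complexes could disrupt polarity while sparing movement, even if no downstream substrate needed phosphorylating. Target engagement would look identical under either explanation.

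The distinction determines whether Aim 2 has anything to find. Phosphoproteomics will almost certainly return PAK-dependent sites whether or not any of them controls persistence, so it cannot repair the inference afterwards. Removing the protein is more discriminating. If cells depleted of group I PAKs retain the response and become insensitive to inhibitor, inactive PAK was acting as an obstruction. If depletion abolishes the response, either catalysis or scaffolding could be responsible, and replacement separates them.

The order should therefore wait for one depletion and rescue experiment, comparing wild-type PAK1 at near-endogenous levels with a kinase-dead version carrying phosphomimetic substitutions at the N-terminal autophosphorylation sites. Because such substitutions are imperfect, that version must be shown not to accumulate at adhesions. The order is justified if depletion removes the gain in persistence and only wild type restores it. A substrate requirement remains quite likely, but the risk of stalled scaffolding is substantial enough that the three original treatments would not establish it.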